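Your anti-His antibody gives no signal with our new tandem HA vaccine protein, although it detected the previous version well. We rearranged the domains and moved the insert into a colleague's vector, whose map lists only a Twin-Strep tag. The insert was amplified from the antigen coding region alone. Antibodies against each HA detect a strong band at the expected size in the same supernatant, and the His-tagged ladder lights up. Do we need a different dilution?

No, a different dilution is unlikely to help, because your new protein almost certainly has no His tag. The old tag was probably encoded by the previous vector and was left behind when you amplified only the antigen coding region. The ladder shows that the anti-His detection works, and the HA antibodies show that the full-length protein is being secreted.

Check your primers and the plasmid sequence across both insert junctions. In particular, confirm that the Twin-Strep tag is in frame and, if it is C-terminal, that you did not carry over a stop codon. Then probe the same supernatant with an anti-Strep-tag antibody or Strep-Tactin HRP.

If that is positive, I would keep the construct and purify on Strep-Tactin XT. Adjust the clarified supernatant to about pH 8, wash with 100 mM Tris and 150 mM NaCl at pH 8, and elute with 50 mM biotin in the same buffer. With conventional Strep-Tactin, first block the biotin in the medium with avidin or remove it by buffer exchange, and elute with 2.5 mM desthiobiotin.

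If a downstream assay requires His, or a stop codon blocks the Strep tag, either can be fixed by site-directed mutagenesis. Your HA antibodies will track expression in the meantime.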